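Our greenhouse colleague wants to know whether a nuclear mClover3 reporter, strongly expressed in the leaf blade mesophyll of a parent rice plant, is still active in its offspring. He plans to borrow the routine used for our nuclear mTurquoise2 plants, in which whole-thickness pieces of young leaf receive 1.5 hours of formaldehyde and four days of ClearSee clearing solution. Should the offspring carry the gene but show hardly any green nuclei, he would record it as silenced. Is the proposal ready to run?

The proposal needs two changes, which are to scrape the leaf surface and to double the fixation time. The borrowed routine suits nuclear mTurquoise2 in rice mesophyll, but it leaves nuclear mClover3 in those cells difficult to see. As written, it could produce a record of silencing for plants that express perfectly well.

He should begin by drawing a razor blade across the upper side of each leaf two or three times. The epidermis and part of the mesophyll will come away, so he must make sure that there are intact cells left to score. He should then drop 5 mm lengths into 4% formaldehyde with 0.1% Silwet L-77, making the fixative fresh from paraformaldehyde.

Fixation should last three hours, under vacuum and at room temperature. The vacuum needs releasing and reapplying five times at the outset, and again every quarter of an hour. Two rinses in phosphate-buffered saline follow, each lasting a minute.

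The pieces then go into ClearSee, made with 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. They should be shaken gently at room temperature, with fresh solution every one to three days. His four days are sufficient for young leaves, although clearing can continue for four weeks.

Pieces of the expressing parent and of wild type should go through the same steps and be imaged at the same depth and settings as the offspring. These show him what an active reporter and plain background look like. He should inspect the middle of each piece as well as its cut ends.

This preparation gives strong mClover3 signal in rice mesophyll. Whether it retains every bit of the original fluorescence is unsettled, so a modest dimming should not be read as partial silencing. With scraping and the three-hour fixation written in, he should proceed and score each offspring for detectable nuclear signal.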